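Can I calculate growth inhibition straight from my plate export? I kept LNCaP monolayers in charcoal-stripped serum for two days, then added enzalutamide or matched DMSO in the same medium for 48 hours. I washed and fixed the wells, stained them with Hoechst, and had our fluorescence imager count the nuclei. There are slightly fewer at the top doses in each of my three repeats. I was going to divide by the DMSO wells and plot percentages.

Yes, that calculation is right for your data.

This treatment schedule does cause trouble when the readout is resazurin (alamarBlue). That signal depends on how much dye each cell reduces, and in androgen-deprived monolayers enzalutamide or abiraterone acetate can push it above vehicle while DNA and ATP stay level or dip. You counted nuclei, however. A nucleus counts once whatever the reducing activity of its cell, so you have nothing to correct.

Look over a few images to confirm that touching nuclei were separated and debris was excluded. For each dose, calculate 100 × mean treated count / mean DMSO count, using the same imaged area and the stripped-serum DMSO wells from that plate. Those are the proper reference because stripping slows growth by itself. Then plot the mean and spread of your three independent repeats.

A small decline is plausible after only 48 hours. Report it as lower cell number relative to vehicle, and add a dedicated death assay if you want to say that cells were killed.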